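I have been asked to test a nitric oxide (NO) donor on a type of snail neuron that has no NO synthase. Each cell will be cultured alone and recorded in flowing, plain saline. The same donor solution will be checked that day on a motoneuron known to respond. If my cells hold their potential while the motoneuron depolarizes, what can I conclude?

Dead donor would be the usual fear, but the responding motoneuron would dispose of that. I do notice that I would be interpreting a null result from adding a natural messenger. Such results mislead when the recipient is already getting its fill. In a ganglion, neighbors can release enough NO that extra does almost nothing.

That requires a source, though. My cell cannot synthesize NO, it has no neighbors, and the saline brings none. Its baseline really is unexposed.

I will therefore make the ordinary comparison, measuring the potential before application and at 30 seconds and 3 minutes. If it stays level across healthy cells, I will conclude that this dose does not appreciably shift their potential in isolation.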